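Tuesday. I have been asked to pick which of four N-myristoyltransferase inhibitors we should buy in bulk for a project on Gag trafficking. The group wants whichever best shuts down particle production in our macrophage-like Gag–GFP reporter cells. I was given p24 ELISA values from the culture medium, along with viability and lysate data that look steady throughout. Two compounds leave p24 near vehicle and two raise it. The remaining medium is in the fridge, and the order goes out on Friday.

I should rank these compounds by pelleted Gag before ordering anything. Unmyristoylated Gag can apparently escape in soluble form, raising p24 severalfold while particles vanish, so the highest reading could belong to our best blocker. I will clear the medium at 3,000 g for 10 minutes, spin it through 20% sucrose at about 120,000 g for an hour at 4°C, and blot equal pellet fractions. The lowest treated-to-vehicle ratio wins. Since soluble escape is only inferred, I will also assay the liquid above the cushion.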